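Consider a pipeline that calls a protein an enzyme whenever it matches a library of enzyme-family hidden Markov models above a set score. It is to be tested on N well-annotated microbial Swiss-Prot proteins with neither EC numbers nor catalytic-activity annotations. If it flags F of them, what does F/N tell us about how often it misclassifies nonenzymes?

Grade the negatives from current annotations, blind to the calls, before interpreting F/N. Selection required only missing annotations, so the set is a mixture: about 60% have supported noncatalytic roles, while some show evidence of catalysis.

Split it into enzyme, likely enzyme, nonenzyme and uncertain grades. If grade g contains n(g) proteins with flagged fraction r(g), then

F/N = Σ n(g) × r(g) / N.

Only one term concerns supported nonenzymes. An embedding classifier scores that grade lowest on average, but this isn't established for profile searches. Therefore tabulate every n(g) and r(g), and compare them.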